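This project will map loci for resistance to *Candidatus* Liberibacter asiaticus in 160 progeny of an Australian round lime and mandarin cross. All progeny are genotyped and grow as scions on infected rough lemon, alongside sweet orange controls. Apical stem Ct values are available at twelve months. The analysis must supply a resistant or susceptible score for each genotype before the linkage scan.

Stem Ct will not define the phenotype. Infected rootstocks probably feed bacteria into resistant scions, whose tips occasionally match susceptible controls, so stem scores could obscure real loci.

We will test midribs repeatedly, graft apical budwood onto healthy sweet orange, and test recipient leaves at 12 and 24 months. Finally, we will cut scions to 5 cm above the union and test regrowth after 30 days. Reproducible leaf infection or control-like transmission will score as susceptible. Negative leaves, regrowth, and recipients, with positive controls, will score as apparently resistant. Genotypes with only stem data will remain unscored.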